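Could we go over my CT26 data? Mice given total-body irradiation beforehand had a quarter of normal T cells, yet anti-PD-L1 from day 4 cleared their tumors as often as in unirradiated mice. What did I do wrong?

Probably nothing went wrong technically. My best guess is that treatment on day 4 made the test too easy. CT26 is immunogenic and barely established by then, so a quarter of the normal T cells may be plenty. If most tumors cleared in both groups, you had little room to see a difference.

Irradiation may also have helped the response. Surviving T cells proliferate with more IL-7 and IL-15 available, which can offset their lower numbers. Alternatively, your count may not represent the treatment period, particularly if it came from blood soon after irradiation and the mice then had weeks to recover.

Look first at your control antibody groups. If tumors also regressed there, suspect a weak inoculum or unusually immunogenic stock, and check viability, mycoplasma and take rate. If only irradiated controls grew slowly, irradiation itself affected growth. If both grew well, early treatment remains the leading explanation. Should you lack an irradiated control antibody group, add it next time.

For the repeat, implant 5 × 10⁵ cells subcutaneously in BALB/c mice and pilot treatment starting at about 50, 100 and 150 mm³, as the useful window varies between labs. Choose the size that gives a clear but partial response in intact mice, since larger CT26 tumors can stop responding altogether. Then run all four groups with at least 10 to 12 mice each. Get absolute CD4, CD8 and Treg counts at the first dose and a week later, giving 200 µg anti-PD-L1 intraperitoneally every three days for three or four doses. Analyze growth rates as well as cures, which need far more animals to compare. AH1 tetramer staining will show whether tumor-specific CD8 cells have caught up despite low totals.

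If responses still match, try titrated antibody depletion, with full CD8 depletion as a control, to separate cell numbers from the other effects of radiation. If only near-complete depletion removes the benefit, you have a real finding: T-cell numbers are not limiting over that range with this tumor size and regimen. They may still limit blockade of larger tumors after local radiation plus cisplatin, but that is uncertain for CT26 and would need its own pilot.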